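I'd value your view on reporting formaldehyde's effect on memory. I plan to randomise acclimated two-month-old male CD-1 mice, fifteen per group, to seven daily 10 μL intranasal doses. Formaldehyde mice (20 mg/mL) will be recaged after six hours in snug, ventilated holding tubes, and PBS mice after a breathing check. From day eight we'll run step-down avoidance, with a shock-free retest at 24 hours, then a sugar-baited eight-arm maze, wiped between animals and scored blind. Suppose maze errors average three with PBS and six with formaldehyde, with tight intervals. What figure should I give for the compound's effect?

Let's draw the two groups' days side by side. Both get 10 μL in the nose, but the PBS mice go home after a breathing check, while the formaldehyde mice spend six hours in a snug tube. Over the week, we have given one group formaldehyde plus 42 hours of restraint, and the other neither.

Now we ask what the maze relies on. It was developed for healthy rodents that are comparably calm, willing to explore and keen on the bait. Our tubed mice may be none of these. Six hours of daily confinement is a standard way to induce repeated restraint stress, which raises corticosterone, can impair spatial memory and can reduce interest in sugar. Ventilation doesn't prevent that, and the mice also go without food and water. Step-down avoidance won't rescue us, because stress alters fear learning and activity too.

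Could this be large enough to matter? Seven days is shorter than the classic three-week regimen, and some recovery may occur before the maze. However, just one extra error from restraint would be a third of our difference, and more is plausible. Stress could also amplify the response to formaldehyde, so we can't subtract an assumed allowance. Tight intervals only tell us that we've measured the combination precisely.

We should also consider that 2% formaldehyde irritates the nose, which could reduce feeding or bait seeking. The maze depends mainly on visual cues, so this is secondary, but bait consumption and body weight are worth recording.

So we have no figure to give for the compound alone. The three extra errors, a doubling, would describe formaldehyde plus restraint versus PBS without restraint. Since the study hasn't started, let's recage both groups after the same breathing check. If the tubes are essential, both groups need the same six hours, and the difference will then estimate formaldehyde's effect in restrained mice.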